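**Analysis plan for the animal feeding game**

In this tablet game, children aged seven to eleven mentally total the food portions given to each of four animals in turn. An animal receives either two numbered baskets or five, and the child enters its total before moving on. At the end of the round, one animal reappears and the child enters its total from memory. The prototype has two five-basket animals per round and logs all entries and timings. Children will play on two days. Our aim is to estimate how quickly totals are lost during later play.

**Rationale.** Five baskets make a multi-step sum, and we expect children to recall such totals worse, although holding a total begins only after it is calculated. In the prototype, animals followed by more five-basket animals tend to have two baskets themselves. A simple curve of recall against time would therefore place easier totals at longer delays and understate or reverse the loss.

**Design.** We will draw each animal's basket count independently, so that rounds contain zero to four five-basket animals. This makes earlier, own and later counts separable. Probed positions will be balanced, and orders will be counterbalanced across days because practice can change both accuracy and order effects.

**Scoring.** A response will count as correct if it matches the total the child first entered.

**Matched comparisons.** We will break accuracy down by position, own basket count and number of later five-basket animals. Delay contrasts must share both position and own count, and any others will be discarded.

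**Primary model.** With position as a category, we will fit:

logit(P correct) = child intercept + position + day + b × probed animal had five baskets + d × later five-basket animals.

We will report b as the cost of producing a total in several steps and d as forgetting. The size of b in this game is unknown and will come from our data. Replacing the later count with time spent solving later animals will give a rate per second.

**Checks.** We will remove b and refit, reading a shift of d toward or above zero as a sign of masking. Estimates will be examined for each position and day before pooling. To explore the untested idea that subtotals compete with final totals, we will ask whether errors match subtotals more often than other equally near values.

**Interpretation.** The rate will be described as the joint effect of time and interference.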